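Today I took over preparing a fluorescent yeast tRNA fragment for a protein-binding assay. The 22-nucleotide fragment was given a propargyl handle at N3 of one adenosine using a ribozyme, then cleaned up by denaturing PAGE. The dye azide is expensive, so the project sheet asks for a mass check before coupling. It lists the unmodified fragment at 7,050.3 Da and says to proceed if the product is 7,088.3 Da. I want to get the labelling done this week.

The sheet's value suits the crude reaction, but my tube should read 7,078.3 Da. Once N3 is propargylated, water can attack C2 and open the ring. That gives a formamide at 7,106.3 Da, which then sheds its formyl group. After denaturing PAGE, I expect essentially all of the product to be the aminoimidazole, 28 Da above the starting fragment. Following the sheet would have me throw away usable RNA.

I will measure the purified fragment beside the unmodified one and a fresh crude aliquot, checking for all three product masses. A move from +38 to +28 Da would support the assignment and would not mean the handle was lost. To test the handle cheaply, I will click a little RNA to biotin azide with copper and look for a slower band. If it shifts, I can commit the dye.

I will also record that the labelled base is probably ring-opened. That structure is inferred, and the rate of conversion is unknown, so I must check the masses again if we change the cleanup.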